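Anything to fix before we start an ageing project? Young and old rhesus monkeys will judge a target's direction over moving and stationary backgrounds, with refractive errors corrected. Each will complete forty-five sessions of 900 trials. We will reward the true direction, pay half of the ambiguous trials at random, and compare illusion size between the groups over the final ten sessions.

Best answer: You are comparing groups on a bias that both have had weeks of incentive to overcome. When suppressing a trait pays, what remains of it depends on how quickly each subject learns. If your young monkeys acquire opposing criteria faster, they will show less illusion, and you could report a perceptual effect of age that is really a difference in learning.

Random payment doesn't remove the incentive, any more than paying all or none of those trials would. The background still tips the other errors in one direction.

Before starting, make each monkey's reward boundaries follow its own perceptual shifts. Establish unbiased performance on stationary backgrounds, and keep them interleaved as the zero point. Update a joint model after every trial, with one shift per moving background and a decision bias shared across all backgrounds. Use informative priors broad enough to allow an age difference, and set the boundaries from the shifts only.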